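A cancer pharmacologist might assume that cells with a scarce, shortened DNA-methylating enzyme differ only in how easily they lose methylation. Yet some drugs awaken silent genes in these cells with methylation intact, probably because the altered enzyme also recruits other repressors poorly. Such drugs can be mistaken for demethylating agents.

An enzymologist meets a similar surprise on disabling proofreading in an enzyme that charges transfer RNA with isoleucine. Charging itself can slow severalfold, by an unknown mechanism, and distort estimates of proofreading. In each field, an unplanned defect is counted under the heading of the planned one.

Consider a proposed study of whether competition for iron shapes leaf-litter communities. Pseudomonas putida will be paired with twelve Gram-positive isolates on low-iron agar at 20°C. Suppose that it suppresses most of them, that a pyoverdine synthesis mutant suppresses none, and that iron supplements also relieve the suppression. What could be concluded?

Pyoverdine, like methylation or proofreading, is the function for which the mutant is known. Its other secretions, like repressor recruitment or charging speed, have gone unmeasured. If an antibiotic is missing too, the study would mistake chemical attack for competition over a nutrient.

That possibility is real, although documented in only one strain: interrupting pyoverdine synthesis can abolish another antimicrobial activity, through a link that remains uncertain. Since iron represses the same pathway, the defensible conclusion is that suppression requires the gene and low iron.

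To go further, expose the isolates to purified pyoverdine on the original agar, at doses spanning what the producer releases. Check also whether other low-iron media yield pyoverdine without activity. Infer iron competition where realistic doses reproduce suppression, the activity purifies with pyoverdine, and loading the purified compound with iron removes its effect.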